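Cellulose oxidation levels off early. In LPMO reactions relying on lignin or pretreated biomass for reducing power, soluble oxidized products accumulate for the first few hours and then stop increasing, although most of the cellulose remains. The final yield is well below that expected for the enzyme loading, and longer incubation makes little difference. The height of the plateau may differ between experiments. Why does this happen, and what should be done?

The likeliest cause is oxidative self-inactivation of the LPMO. Lignin both reduces the copper and generates H2O2, and reduced enzyme that meets H2O2 while off the cellulose damages its own active site. Variation in lignin batch, age and aeration then shifts the plateau. The next candidates are exhausted reducing power and, in closed or thick slurries, oxygen depletion.

To distinguish them, split a stalled reaction and add fresh enzyme, 1 mM ascorbate, both or neither, and aerate a fifth portion. Measure products a few hours later. Recovery with enzyme indicates inactivation, with ascorbate a shortage of reductant or H2O2, and with air oxygen limitation. If only the combination works, both enzyme and reductant are spent.

For inactivation, use less lignin or more accessible cellulose, remove free copper and try 5 to 10 °C cooler. For spent reductant, feed small doses of 0.1 to 0.2 mM. For oxygen limitation, increase headspace and mixing. Use one lignin batch, freshly suspended at a controlled pH, for reproducibility. When isolated lignin is the only donor, add it together with the cellulose and enzyme, since washing removes soluble phenolics that appear to carry the electrons, and a day's warm hold with cellulose can also lower the yield. This is not seen in every setup, so check any such step against fresh assembly.

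If nothing restarts the reaction, add fresh cellulose to test whether accessible sites have run out. Also digest the washed, heat-treated residue with LPMO-free cellulases and measure oxidized sugars, because soluble products miss the oxidation that remains on the fiber.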